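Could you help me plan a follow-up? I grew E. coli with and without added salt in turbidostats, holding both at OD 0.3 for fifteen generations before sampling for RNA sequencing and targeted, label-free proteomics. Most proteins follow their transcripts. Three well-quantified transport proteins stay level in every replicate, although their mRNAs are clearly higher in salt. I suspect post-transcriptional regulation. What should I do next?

Most bacterial proteins outlast their transcripts and disappear through growth. One or two doublings after a stationary inoculum, controls can therefore retain target proteins that their overnight induced even more strongly than the treated one, despite matched media and no stationary-phase signature. Your fifteen generations of steady growth leave negligible inherited protein, so your interpretation is reasonable.

Go ahead with ribosome profiling in both conditions, and measure degradation by pulse-chase labeling. Fewer footprints per transcript in salt would indicate reduced translation, while faster loss of labeled protein would indicate increased turnover.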